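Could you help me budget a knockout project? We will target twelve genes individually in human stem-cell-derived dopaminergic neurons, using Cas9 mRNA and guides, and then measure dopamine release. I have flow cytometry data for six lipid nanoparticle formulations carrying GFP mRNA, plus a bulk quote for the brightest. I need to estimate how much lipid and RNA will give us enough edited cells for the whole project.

Your flow values arise when particles release one short transcript and the neurons translate it. The edited cells in your budget arise only when a far longer transcript and a small guide both work inside one cell. Formulations can rank differently on those tasks, so even a severalfold fluorescence lead could leave you buying the weaker editor. Support for this is limited, and there is no factor for converting brightness into editing.

Fund a small pilot first.

1. Retain the dim candidates, and formulate all six with equal masses of Cas9 mRNA and one of your guides, chemically modified.
2. Apply 125 ng total RNA per 20,000 neurons in 100 µL, and also a lower dose, with at least three wells for each.
3. Allow about two weeks for indels to accumulate, then sequence and score viability.
4. Rank by mean indel fraction within each dose, and verify the leader using freshly made particles and another differentiation. Settle differences within batch variation on toxicity and cost.

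Then calculate total RNA as the validated dose per well times the number of wells, including controls and repeats. Use the chosen formulation's lipid-to-RNA ratio to request your quote.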